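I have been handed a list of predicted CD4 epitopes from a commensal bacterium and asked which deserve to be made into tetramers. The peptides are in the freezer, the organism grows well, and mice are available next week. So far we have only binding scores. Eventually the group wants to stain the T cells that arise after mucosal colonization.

I could inject bacteria and recall with peptides, but would I believe a blank well? With the response probably scattered over many epitopes, a good candidate might give only a few spots. I need to expand its cells first, so I'll immunize with peptide in adjuvant, then test CD4 cells against peptide and whole killed bacteria in separate wells. After subtracting no-antigen counts, both must beat adjuvant-only mice. Even a huge peptide response won't qualify alone, since only the bacterial wells test processing. Whether colonization primes those cells must wait for tetramer staining.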